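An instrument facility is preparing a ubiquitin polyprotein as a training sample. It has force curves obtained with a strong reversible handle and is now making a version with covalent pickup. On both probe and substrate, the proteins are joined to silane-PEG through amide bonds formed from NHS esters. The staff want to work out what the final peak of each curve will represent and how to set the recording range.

Every link in a single tether carries the same tension, so detachment records whichever link fails first. For independent failures at a given loading rate, the probability of surviving to force F is the product

S(F) = S_tip(F) × S_handle(F) × S_chain(F) × S_surface(F).

If a stronger handle raises its own factor and the others stay fixed, S cannot decrease.

The others may not stay fixed with fresh maleimide-thiol anchors. Repeated reversible pulls probably strengthen those by hydrolytic ring opening, so moving to one-time covalent loading can reduce the anchor factors and lower the maximum force.

This sample is anchored through amides, with no maleimide adduct at either end. That dependence on loading history is absent, and the usual inference holds: detachment forces should be similar or higher, up to the limit of the next weakest link.

The staff should calibrate normally, leave recording headroom above the previous detachment forces, and select single tethers showing the ubiquitin fingerprint. They can read the final peak as failure of the weakest link, without assuming that it is the handle.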